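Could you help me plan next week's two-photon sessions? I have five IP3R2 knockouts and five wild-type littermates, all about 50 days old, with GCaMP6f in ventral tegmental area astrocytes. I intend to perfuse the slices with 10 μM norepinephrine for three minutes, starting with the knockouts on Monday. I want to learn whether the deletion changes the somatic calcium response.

Give Monday to the wild types and verify that they respond. Nearly all their somata may light up, yet results vary inexplicably among labs, and even 40 μM can appear ineffective. If you see nothing, test your setup on hippocampal astrocytes.

Then compare trace shape, maximum ΔF/F0 and area over the minute after onset, fixing F0 before the drug. Counting responders could miss the difference, since most knockout cells may give a steady rise about a third the height of wild-type oscillations. That expectation is provisional, so test it against your littermates.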